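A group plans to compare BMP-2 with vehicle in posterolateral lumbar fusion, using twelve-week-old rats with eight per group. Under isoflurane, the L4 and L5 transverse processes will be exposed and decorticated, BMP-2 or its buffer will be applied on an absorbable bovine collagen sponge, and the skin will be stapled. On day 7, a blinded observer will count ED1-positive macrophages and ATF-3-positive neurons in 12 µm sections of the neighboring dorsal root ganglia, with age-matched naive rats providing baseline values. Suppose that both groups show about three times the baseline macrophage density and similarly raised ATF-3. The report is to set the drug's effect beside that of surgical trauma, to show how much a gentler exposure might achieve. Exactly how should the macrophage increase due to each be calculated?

The natural calculation is BMP-2 minus vehicle for the drug, and vehicle minus naive for surgery. With naive density set to 1, these give 3 − 3 = 0 and 3 − 1 = 2 baseline units.

The first comparison holds, because those groups differ only in BMP-2. Blinding addresses counting bias, and equal section thickness makes the densities comparable. Eight rats per group could conceal a modest effect, however, so the estimate means no detected addition at day 7.

The second requires everything else done to the vehicle rats to be inert. Brief isoflurane and a little buffer are unlikely to triple macrophages a week later, and stapling can reasonably count as surgical trauma. But these rats also carry bovine collagen near the ganglia. Absorbable does not mean inert: macrophages help resorb it, and that local reaction could affect the ganglia at day 7.

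Raised ATF-3 might seem to settle the matter in favor of trauma, since exposure can injure dorsal ramus branches. Yet it marks neuronal injury or stress without identifying the cause, and both operated groups received the sponge. No subtraction among your three groups can separate the two.

I would therefore add one concurrent group with identical exposure, decortication and closure, but no sponge. Using one density per rat, calculate the drug effect as mean BMP-2 minus mean vehicle, the carrier effect as mean vehicle minus mean surgery-only, and the surgical effect as mean surgery-only minus mean naive, each with a confidence interval. The surgical effect is only a rough ceiling on what gentler exposure could save, since decortication would remain.

I expect surgery to contribute substantially, but cannot confidently predict its share. Without that group, report the two-unit increase as the effect of surgery plus carrier.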